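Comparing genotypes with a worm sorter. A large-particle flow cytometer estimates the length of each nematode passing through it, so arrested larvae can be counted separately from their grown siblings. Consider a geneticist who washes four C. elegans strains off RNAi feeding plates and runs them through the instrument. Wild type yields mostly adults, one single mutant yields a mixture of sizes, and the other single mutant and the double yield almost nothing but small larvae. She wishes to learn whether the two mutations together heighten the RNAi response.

The customary way to bring a saturated assay into range is a broad dilution series, such as 100%, 50%, 25% and 10%, but here its very first step may pass over every useful dose. Arrest probably requires knockdown beyond a threshold, and a clone too weak to stop wild type may carry a sensitive mutant only slightly past it. A dilution of just 1.5-fold can then turn almost universal arrest into rare arrest. Counting more animals does little good at a dose to which no strain responds.

The pilot should therefore be narrow. First, equalize the densities of the RNAi culture and an empty-vector culture, and combine them so that the RNAi culture supplies 100%, 85%, 75%, 67% and 50% of the volume. Second, grow the more sensitive single mutant on each, along with the double if plates permit. Third, select the richest mixture at which roughly 5–20% of the single mutant falls in the arrested size gate. A baseline this low is adequate because the effect being sought is upward. Where the response vanishes between two adjacent mixtures, test the double on the weaker or interpolate. Mixtures under 50% are needed only when arrest remains frequent at 50%.

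Next, measure the double and both singles from a single batch of plates, as slight dose variation has large effects near a threshold. Vector-only plates for each genotype reveal growth defects unrelated to RNAi. High temperatures must be avoided, since they arrest many synMuv B mutants by themselves. Uniformly minimal or maximal arrest calls for a new dose.

Finally, repeat the comparison with a second, naturally weak clone such as myo-2. Enhancement over both singles argues for distinct pathways only when both alleles are null.

These ranges derive from very little data and may move with strain and induction, which is why the pilot is necessary. Broad series remain appropriate for potent clones that fully affect wild type.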